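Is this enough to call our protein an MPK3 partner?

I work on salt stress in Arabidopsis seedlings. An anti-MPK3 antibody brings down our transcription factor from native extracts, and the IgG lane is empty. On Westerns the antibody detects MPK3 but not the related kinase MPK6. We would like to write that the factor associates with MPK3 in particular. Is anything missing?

Best answer: You still need to see whether MPK6 is on your beads. A Western tests denatured protein, and an antibody that passes can still capture the folded relative, along with its partners. The IgG lane would be empty either way.

Compare the antibody's target region in the two kinases, and get a selective MPK6 detection antibody. Run identical pulldowns from wild-type and mpk3 null seedlings, then probe input, IgG and IP lanes for MPK3, MPK6 and your factor. Look for MPK6 even if the input seems blank, because precipitation concentrates it.

If MPK6 and the factor remain in the mutant input but are missing from its pulldown, recovery depends on MPK3. If both come down above IgG, the antibody cross-reacts. MPK3 could still be a partner, but report the kinase as unresolved until you repeat with an antibody validated by knockout IP.

Compare MPK6 between inputs too, since an increase in the mutant could exaggerate cross-capture. How often antibodies behave this way is unclear, so test your own.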